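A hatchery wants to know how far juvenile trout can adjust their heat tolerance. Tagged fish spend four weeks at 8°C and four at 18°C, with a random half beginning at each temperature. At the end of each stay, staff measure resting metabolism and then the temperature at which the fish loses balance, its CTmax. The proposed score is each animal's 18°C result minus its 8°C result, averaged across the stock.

Half of the cold readings come from trout already acclimated and tested warm. Let C and W be the CTmax values without earlier treatment. Let h be what warm history adds to a later cold reading, and k what cold history adds to a later warm one.

- Cold starters score (W + k) − C.
- Warm starters score W − (C + h).
- The balanced average is (W − C) + (k − h)/2.

Cancellation requires k = h. In killifish, however, expect h near 1°C after a month and k near zero. The average then falls short by h/2, and otherwise identical fish differ by h. Warm history also lowers cold metabolism, which inflates log2(warm/cold).

The method follows from these equations. Estimate h by contrasting the orders at 8°C, and k by contrasting them at 18°C, each with a confidence interval. If only h appears, obtain W − C from first-period readings. In future, avoid h by starting cold, or try shrinking it with six to eight cold weeks.

Trout may behave differently, so those contrasts matter. The algebra also assumes no drift with time, which constant-temperature controls can check.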